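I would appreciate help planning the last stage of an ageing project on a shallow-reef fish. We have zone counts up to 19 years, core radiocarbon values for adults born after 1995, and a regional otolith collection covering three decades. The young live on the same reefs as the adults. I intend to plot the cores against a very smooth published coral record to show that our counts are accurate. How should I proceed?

First measure whether that coral reads the same as your fish. Smoothness cannot tell you, and neither can location, since even a colony exposed to river water can read high. Because Δ14C has been falling, cores that match a high reference have birth dates that are too late and ages that are too low.

Select 25 to 30 adults with known capture dates from several sites, spanning your collection. Mill their otolith edges about 0.2 mm deep along the ridges beside the sulcus. Assign each sample the midpoint of its formation, then fit a line with 95% prediction intervals.

Compare its slope and level with the coral over shared years. Matching the coral gives an age error of about −(coral Δ14C − otolith Δ14C)/|slope|, and a gap of 5‰ can mean roughly two years.

Finally, date the cores from your counts and total their squared residuals around the otolith line. Repeat with ages moved up and down by one to three years. The counts are supported if no shift fits best, although a near tie leaves a one-year bias unresolved.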